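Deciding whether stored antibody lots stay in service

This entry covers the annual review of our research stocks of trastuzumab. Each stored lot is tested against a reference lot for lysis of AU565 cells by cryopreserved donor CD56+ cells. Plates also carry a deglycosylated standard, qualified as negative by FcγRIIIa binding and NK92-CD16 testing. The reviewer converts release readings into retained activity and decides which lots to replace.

Most people would scale top-dose lysis between the deglycosylated standard and the reference. However, sensitive primary cells can give that standard about 40% of reference killing. A lot retaining 80% would then score about 67% and might be discarded needlessly.

1. Define zero with effectors and targets lacking antibody, because this measures natural killing alone.
2. Titrate every lot and the standard tenfold from 0.0001 to 1,000 ng/ml, because saturating doses hide potency losses. For consistency, use five overnight-rested effectors per target for three hours.
3. Calculate 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract antibody-free lysis to isolate the antibody's contribution.
4. Require both reference plateaus and a standard that reaches baseline at low doses, to confirm the range is adequate.
5. Fit four-parameter logistic curves. Base replacement on log EC50 differences and maximum lysis ratios within donors, since donors vary.
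6. Where no plateau appears, record top-dose lysis and the shift at equal lysis, because fits will be approximate. The standard may lie roughly 200-fold rightward, but confirm this locally.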